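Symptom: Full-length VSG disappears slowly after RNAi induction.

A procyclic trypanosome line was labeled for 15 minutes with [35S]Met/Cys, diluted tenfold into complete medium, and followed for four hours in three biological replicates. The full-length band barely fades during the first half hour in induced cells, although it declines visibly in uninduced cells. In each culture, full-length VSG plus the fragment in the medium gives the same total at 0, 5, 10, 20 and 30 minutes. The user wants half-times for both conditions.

A hasty verdict that the slow decline is a labeling artifact would throw away usable measurements. That artifact arises in some VSG-expressing procyclic RNAi lines, which go on incorporating label for up to 30 minutes after dilution. Newly labeled protein then offsets what is lost, and the remedy is cycloheximide at the start of the chase. Its signature is a rising sum of full-length and released protein.

Here the sum is constant throughout that window in both conditions. Dilution ended the pulse, the zero sample is a valid reference, and there is no reason to repeat the work with a translation inhibitor that could itself alter trafficking. Analyze the existing data as usual.

1. Quantify the full-length band and the released fragment on unsaturated images, subtracting background and comparing equal cell equivalents.
2. Check that the fragment keeps accumulating as the full-length band declines at later times. A falling total would suggest degradation or poor recovery.
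3. Divide each full-length value by the time-zero value from the same culture to obtain F(t). Keep all the early points.
4. Fit F(t) = exp(−kt) to each biological replicate, and check that the curve follows the points.
5. Calculate each half-time as ln(2)/k, and report an estimate with a confidence interval for each condition.
6. Compare induced with uninduced cultures. If more than half of the full-length protein remains at four hours, state that the half-time exceeds the chase and that the fitted value is an imprecise extrapolation.

A reliably longer half-time, accompanied by slower release, supports delayed transport after silencing. The measurement includes ER exit, surface delivery and cleavage together, so it does not identify the affected step by itself.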